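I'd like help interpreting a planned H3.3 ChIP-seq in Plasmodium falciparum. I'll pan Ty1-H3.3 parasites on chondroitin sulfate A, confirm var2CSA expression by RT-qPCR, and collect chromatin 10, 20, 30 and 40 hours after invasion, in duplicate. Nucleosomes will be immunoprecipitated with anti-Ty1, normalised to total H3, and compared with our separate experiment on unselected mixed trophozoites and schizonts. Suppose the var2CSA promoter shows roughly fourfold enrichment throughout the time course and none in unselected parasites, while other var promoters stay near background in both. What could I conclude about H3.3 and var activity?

Let's start with what ChIP-seq grew up on: genomes with moderate base composition, uniquely mappable promoters and cells sharing one expression state. Plasmodium promoters are around 90% AT and the var genes resemble one another, so we could lose or misplace reads. But var2CSA has a distinctive upstream sequence, and dividing by total H3 largely cancels recovery bias and differences in nucleosome occupancy. We are also comparing the same sequence in both cultures, so composition can hardly create the contrast.

Could the separate experiments create it? We would need a fourfold batch effect at one promoter that spares its AT-rich relatives. Differences in pull-down efficiency act broadly, so that is unlikely, provided the unselected run shows normal H3.3 enrichment elsewhere. Better still, the selected culture contains its own comparison of active and silent var promoters within each library.

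Then we have the mixed population. Unselected trophozoites and schizonts lack the rings in which var transcription peaks, but our 30 and 40 hour samples cover comparable stages and remain enriched, so stage doesn't explain the difference. Those parasites probably express assorted var genes, diluting each active promoter towards background, which fits what we see.

So we can conclude that promoter H3.3 is associated with the selected, active var2CSA state, and persists into late stages when the gene is largely untranscribed but poised for the next cycle. That is consistent with a role in epigenetic memory. Showing that H3.3 causes activation or memory would require perturbing it, and generalising would require selecting another var gene.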